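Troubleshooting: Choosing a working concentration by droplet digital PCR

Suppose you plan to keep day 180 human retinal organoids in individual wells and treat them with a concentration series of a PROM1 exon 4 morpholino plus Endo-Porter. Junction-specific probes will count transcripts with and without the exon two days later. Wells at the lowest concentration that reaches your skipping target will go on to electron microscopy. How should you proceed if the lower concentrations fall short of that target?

Keep the concentration at 10 µM, repeat the dose weekly, and move the decision to week 4. Skipping in these organoids accumulates over a month. Droplet counting makes a two-day measurement more precise, but it still measures an effect that has barely begun. Selecting on that number favors toxic concentrations and may exclude a perfectly useful oligo.

1. Confirm activity with a short screen against control morpholino at 25 to 250 µM, unless this has already been done. Prefer a working candidate over one that stays at background under identical conditions. Do not send these wells for microscopy, since toxicity grows from 25 µM upward.

2. Set up fresh wells at about day 180 with 10 µM morpholino and 6 µM Endo-Porter. Allow separate replicates for RNA and microscopy, and include age-matched wells for control oligo and for no treatment.

3. Dose every week for four weeks, with the same feeding across the plate. One dose followed by a full medium exchange is not a dependable shortcut, because the continuing rise might require uptake from the medium.

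4. Sample medium for lactate dehydrogenase and compare it with the untreated wells. Reject any clearly toxic condition as soon as you see it.

5. At week 4, calculate the skipped fraction as skipped copies divided by skipped plus included copies. Roughly half is a reasonable expectation. Fix the microscopy samples at the same time, as outer segment shortening is not clear earlier.

This remedy is not certain to work. It is supported for one prescreened oligo against this exon in one stem cell line, and only up to four weeks. The toxicity of repeated dosing at this age also remains to be established, and extra time cannot rescue an inactive oligo. If your week 4 fraction matches the control, return to oligo design or delivery. If skipping is clear and the wells are healthy, proceed to microscopy.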